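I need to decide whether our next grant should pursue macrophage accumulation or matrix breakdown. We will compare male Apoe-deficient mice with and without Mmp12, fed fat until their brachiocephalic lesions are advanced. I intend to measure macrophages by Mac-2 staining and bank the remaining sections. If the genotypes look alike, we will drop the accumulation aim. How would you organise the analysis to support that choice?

The gene you are deleting changes how well your marker reports the cells. Loss of Mmp12 lowers CD68 staining while raising the share of CD68-positive cells that carry Mac-2. Those shifts oppose each other. As a matter of arithmetic, half as many cells with twice the positive share gives an identical double-positive count, so you could drop the aim over an apparent tie. In your advanced control plaques, expect Mac-2 to miss most CD68-positive cells.

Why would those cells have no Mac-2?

That remains unsettled. They may be macrophages that have lost galectin-3, the protein Mac-2 antibodies detect. MMP12 cleaves it in vitro, but this does not prove the mechanism in plaques. They could also be smooth muscle cells that have gained CD68, although staining of advanced mouse and human lesions shows no sign of that. The following plan works without resolving the question.

1. Take three to five sections per mouse and stain CD68 and Mac-2 together. Include a nuclear stain and matched IgG controls.
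2. Count CD68-positive, Mac-2-positive and double-positive cells throughout each plaque cross section.
3. Calculate CD68 content for every animal. Separately, divide double-positive cells by all CD68-positive cells. Compare both values between genotypes, because this is what distinguishes fewer cells from a change in their labelling.
4. Look for overlap between CD68 and smooth muscle actin. Its absence cannot exclude a smooth muscle origin, since those cells can lose actin. Establishing origin takes lineage tracing, so avoid calling CD68 a true macrophage total in the proposal.

If only Mac-2 results are ready by the deadline, present them as Mac-2-positive area and leave macrophage content undetermined. Keep the accumulation aim until the banked sections are co-stained, then judge it on the CD68 comparison.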